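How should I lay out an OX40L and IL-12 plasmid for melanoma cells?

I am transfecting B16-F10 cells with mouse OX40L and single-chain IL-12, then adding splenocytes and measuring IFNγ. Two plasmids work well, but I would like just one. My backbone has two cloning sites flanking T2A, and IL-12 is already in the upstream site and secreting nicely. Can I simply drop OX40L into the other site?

Make that as a comparator, but build OX40L–T2A–IL-12 as your main candidate. OX40L has type II topology, like 4-1BBL, whose surface display can almost disappear when it sits behind IL-12. The cytokine still comes out, so good secretion proves little. Going first does attach a short 2A remnant to the ligand's outward-facing end, but for 4-1BBL that is much the smaller problem. Whether OX40L behaves likewise is a hypothesis you will need to check.

In the upstream site, put a Kozak sequence and all of OX40L, including its transmembrane anchor, without a stop codon or an extra signal peptide. Move IL-12 downstream, with the signal peptide on p40, none on p35, and a terminal stop.

Give cells equal total DNA as either construct or your current plasmid pair. Two days later, surface-stain live cells for OX40L and run the IL-12 ELISA. Only layouts passing both go on to splenocytes. IFNγ may be severalfold lower than you are used to. If so, immunoblot for fused product, but don't discard a well-expressed construct on that readout alone.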